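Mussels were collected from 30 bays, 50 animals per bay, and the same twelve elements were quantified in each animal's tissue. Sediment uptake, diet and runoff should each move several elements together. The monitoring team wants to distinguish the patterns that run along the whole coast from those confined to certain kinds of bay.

Most analysts would first run a PCA per bay and require congruence of .95. Consider, however, how the data arise. A coastwide process contributes scores times loadings C, a process in bay type k contributes scores times Bₖ, and noise adds Eᵢ. After standardizing within bay i,

Xᵢ = Fᵢ[C, Bₖ]ᵀ + Eᵢ.

A separate PCA mixes C with Bₖ and tilts toward Eᵢ. Even maximal congruence rotation cannot remove that tilt, so identical true loadings can easily yield .89.

Since the equation contains only one C, estimate only one. Minimize Σ‖Xᵢ − Fᵢ[C, Bₖ]ᵀ‖² over scores, loadings and bay assignments from many starts, keeping scores uncorrelated with unit variance in each bay. Hold the total number of components fixed, preferably from known chemistry, and vary how many belong to C.

Constraining a truly shared component sacrifices mainly fitted noise, whereas constraining a distinct one sacrifices signal. Therefore, enlarge C until explained variance falls markedly, and keep the preceding model. Examine adjacent models too, because closely resembling local processes are also cheap to merge.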